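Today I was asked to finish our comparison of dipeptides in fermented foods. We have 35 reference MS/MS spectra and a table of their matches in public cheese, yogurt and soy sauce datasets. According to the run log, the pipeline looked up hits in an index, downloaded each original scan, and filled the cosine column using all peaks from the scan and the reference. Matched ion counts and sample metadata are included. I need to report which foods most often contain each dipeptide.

My first question is what the cosine column measures. A score taken straight from an index can be too generous, since simplified spectra may lack peaks that contradict the match. In that case I would have to recompute every hit before counting. Here the index only located the scans, and the scores came from the full originals. I can use the column as it stands.

I will keep rows above 0.7 with three or more matched ions, and look at some borderline mirror plots to settle the cutoffs. Dipeptides that give only two fragments will get a manual look. Then I will attach the food labels and count each sample once per dipeptide, showing how many samples were available for each food.

The ordinary cautions still belong in my report. I will check whether one food was mostly measured on instruments like ours, and search our references against established libraries to flag ambiguous identities. Leucine and isoleucine variants will probably need grouping. I will label the results putative and suggest running standards for those we want to pursue.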